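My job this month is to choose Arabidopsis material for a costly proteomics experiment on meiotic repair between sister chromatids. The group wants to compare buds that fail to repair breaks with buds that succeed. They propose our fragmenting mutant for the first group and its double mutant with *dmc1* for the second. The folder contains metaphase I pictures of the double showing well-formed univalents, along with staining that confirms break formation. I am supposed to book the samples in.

The whole comparison assumes that the double really repairs, and these pictures cannot establish that. Joined sisters can disguise broken chromatids, so I could be paying to compare two defective lines. Before booking, I will score some 50 cells per genotype at anaphase II or early telophase II, using several plants each and including wild type and both singles. I will also count seeds per silique. If the double's fragmented fraction and seed set are close to those of *dmc1*, it qualifies. If its late cells are mostly broken, we need different material.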